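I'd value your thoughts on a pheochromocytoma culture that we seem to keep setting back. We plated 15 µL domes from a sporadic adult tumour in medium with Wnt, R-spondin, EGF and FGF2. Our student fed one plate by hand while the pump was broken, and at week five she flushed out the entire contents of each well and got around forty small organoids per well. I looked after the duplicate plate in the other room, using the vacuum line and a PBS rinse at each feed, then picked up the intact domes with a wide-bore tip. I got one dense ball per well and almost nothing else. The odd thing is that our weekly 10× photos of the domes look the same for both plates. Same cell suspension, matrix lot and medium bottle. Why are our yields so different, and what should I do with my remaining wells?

My best bet is that the small organoids are growing outside the domes. In adult pheochromocytoma cultures, cells can migrate out and form organoids from about week two, while cells inside form a web that contracts into a dense ball around week four. Your student's gentle feeds would have kept the organoids, and her whole-well flush would have collected them. Your vacuum and rinse could remove loose ones, and lifting only the dome would leave any survivors behind. Photos of the domes would look identical because they miss that population.

Not every tumour need grow this way, so before the next feed, scan your remaining wells at 4×, including the floor, walls and medium, and look at any wells you've already harvested. Then pipette the spent medium and rinse from one well into an empty dish and examine those too.

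- If organoids are floating or come off in the rinse, feeding is the likely loss. Those already aspirated are gone, but more may form.
- If they're attached around the dome, you've been leaving them at harvest. Flush the whole floor, using a few minutes of Accutase if needed.
- If there's little outside, harvest one of your wells her way. Forty small organoids would suggest that flushing breaks up the dense ball or frees clusters from the matrix. A single ball again would leave earlier feeding losses as the likeliest explanation.

From now on, drop the vacuum and PBS rinse, and change half the medium by hand from a clear spot after letting things settle. Spin the removed medium at 200–300 × g for five minutes and return any pellet. At harvest, collect the medium and a floor rinse with BSA-coated tips before dissolving the dome, then rescan the well. I'd give your remaining wells another three or four weeks like this, photographing whole wells weekly, since first passage can take up to about nine weeks. If little appears, rely on any of her organoids still in culture.

Keep the dense balls separately and leave them out of your organoid count, as their role is unknown even though they can express similar markers. Before deciding which population to expand, stain both for synaptophysin or chromogranin A, plus S100 or SOX10, alongside the original tumour. A higher organoid count doesn't necessarily mean more tumour cells.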